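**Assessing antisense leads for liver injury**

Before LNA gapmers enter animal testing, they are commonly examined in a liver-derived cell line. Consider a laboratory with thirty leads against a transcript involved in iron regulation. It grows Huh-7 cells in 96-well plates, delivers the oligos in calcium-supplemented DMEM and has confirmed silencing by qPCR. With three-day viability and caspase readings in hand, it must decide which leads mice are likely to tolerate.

A viability reading reflects mitochondrial injury largely to the extent that cells depend on their mitochondria. In glucose, Huh-7 cells lean heavily on glycolysis, and an efficiently delivered hepatotoxic gapmer may produce only a small signal. Substituting galactose makes respiration necessary and can sharpen both cell death and caspase activation considerably.

The dosing medium should therefore be glucose-free DMEM to which 10 mM galactose, 10% FBS and 9 mM CaCl₂ are added. Leads are tested at graded concentrations up to 2–3 µM for two to five days, with parallel glucose cultures. Results are calculated as (sample − background)/(oligo-free control − background), matching sugar and calcium throughout.

A valid run has healthy untreated galactose cells and distinguishes toxic from tolerated reference oligos. Those references determine the reading time and thresholds. A concentration-dependent response in galactose alone is sufficient to flag a lead.

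The supporting gapmer data are few, so each laboratory should benchmark the assay against its own animal findings. Mouse-specific RNA off-targets may escape detection in human cells, and primary hepatocytes, being already oxidative, may benefit little from galactose.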